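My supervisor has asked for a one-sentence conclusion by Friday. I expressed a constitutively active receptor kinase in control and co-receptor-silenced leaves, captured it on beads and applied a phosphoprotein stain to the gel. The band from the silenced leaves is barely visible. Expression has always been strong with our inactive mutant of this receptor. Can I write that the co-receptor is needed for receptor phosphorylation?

Not yet, because a faint band could mean there is little receptor to stain. Losing a co-receptor can reduce receptor accumulation, even though an inactivating mutation increases it. Check your pair by restaining for total protein, provided the inputs were equal. Then divide the receptor's phosphostain intensity by its protein intensity. Since the silenced sample may be too faint to quantify, also use unsilenced leaves, comparing dominant-negative co-receptor with wild-type and neutral controls at matched receptor levels. Write your sentence if the variant lowers phosphorylation per unit of receptor.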